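Damaging a molecular contact often leaves enough of it to work. In yeast, the proteasome's cap grips its core with short tails. Trim one residue from the Rpt2 tail and the complex withstands a destabilising challenge, possibly because the stump still grips. Removing all three docking residues exposes the tail's contribution.

**Exercise**

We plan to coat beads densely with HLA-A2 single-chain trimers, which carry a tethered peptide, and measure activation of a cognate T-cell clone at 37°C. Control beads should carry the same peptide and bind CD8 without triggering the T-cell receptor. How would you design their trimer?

**Solution**

The design requires breaking a broad interface with a local edit, so the untouched contacts may suffice. Here the remaining peptide–HLA surface is the stump, and dense coating could magnify its weak grip. Control beads would then stimulate, making activation seem independent of recognition.

We cannot simply delete the whole surface, because it also holds the peptide. Choose V152E, which is known to silence two unrelated specificities. Avoid relying on the published hotspot K66A, which can leave recognition and, in cells, reduce display even of a tethered complex. The evidence comes from cell-borne trimers, so test the beads at the highest planned coating, matched to wild type. Require CD107a, IFN-γ and TNF to equal the response to trimer-free beads.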